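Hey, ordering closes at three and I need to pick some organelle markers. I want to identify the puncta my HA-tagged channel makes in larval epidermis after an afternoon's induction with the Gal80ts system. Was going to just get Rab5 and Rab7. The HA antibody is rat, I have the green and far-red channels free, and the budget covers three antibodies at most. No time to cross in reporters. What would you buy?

I'd buy mouse anti-Calnexin 99A for ER, rabbit anti-GM130 for cis-Golgi and mouse anti-Rab7 for late endosomes. The two mouse monoclonals are inexpensive from DSHB and were raised against the fly proteins. Abcam sells a GM130 antibody widely used in flies, but make sure you pick the Drosophila one.

After one afternoon, much of your channel will be newly made and probably still in the ER or Golgi. New membrane protein can sit in ER puncta around the nucleus, and fly Golgi is scattered through the cytoplasm as small stacks. Both look just like endosomes, so Rab5 and Rab7 alone could leave you with two negatives. Rab7 still earns its place by showing whether the channel is heading for degradation.

With HA in red, stain one set for GM130 and Calnexin and another for GM130 and Rab7. Before three, check that your anti-mouse secondary is cross-adsorbed against rat, and your anti-rat against mouse, or you'll get convincing false overlap. If you need to buy one and it counts towards the three, drop Rab7. I'd only swap in rabbit anti-Rab5, in place of Calnexin, if you already see channel at the cell surface and care about its internalisation. If GM130 is unavailable, DSHB's mouse anti-Golgin84 will do, stained separately from the other mouse antibodies.

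Fix fillets in 4% formaldehyde for 20 minutes, and start with DSHB supernatants at about 1:10 and GM130 at 1:500, overnight at 4 °C. Include an HA-only sample with all the secondaries to check for cross-reaction. Take stacks at 63x through the full cell height, watching that you score epidermis and not the adjacent muscle. Puncta consistently just beside GM130 may be ER exit sites or trans-Golgi.

It's also worth returning some larvae to 18 °C after induction. Fix a few after one, two and four hours as well as overnight, since protein can move on within hours and your channel's pace is unknown. Puncta that give way to surface or Rab7 signal were probably in transit, whereas persistent overlap with Calnexin suggests ER retention.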